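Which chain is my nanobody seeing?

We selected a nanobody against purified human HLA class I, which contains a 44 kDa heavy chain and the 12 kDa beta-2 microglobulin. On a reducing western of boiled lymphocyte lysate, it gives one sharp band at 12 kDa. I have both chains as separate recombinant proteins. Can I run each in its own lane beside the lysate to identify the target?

Best answer: Running one subunit per lane is standard, but it can miss an antibody that needs two partners, because overlapping chains may reassociate on the membrane. In that situation you would also load them together, then confirm by overlay and ELISA.

Your chains run at 44 and 12 kDa, so they land too far apart to reunite. Go ahead as planned. Load lysate and each chain, check transfer with Ponceau, and include a strip given detection reagents only. A matching, nanobody-dependent band in the beta-2 microglobulin lane identifies your target.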